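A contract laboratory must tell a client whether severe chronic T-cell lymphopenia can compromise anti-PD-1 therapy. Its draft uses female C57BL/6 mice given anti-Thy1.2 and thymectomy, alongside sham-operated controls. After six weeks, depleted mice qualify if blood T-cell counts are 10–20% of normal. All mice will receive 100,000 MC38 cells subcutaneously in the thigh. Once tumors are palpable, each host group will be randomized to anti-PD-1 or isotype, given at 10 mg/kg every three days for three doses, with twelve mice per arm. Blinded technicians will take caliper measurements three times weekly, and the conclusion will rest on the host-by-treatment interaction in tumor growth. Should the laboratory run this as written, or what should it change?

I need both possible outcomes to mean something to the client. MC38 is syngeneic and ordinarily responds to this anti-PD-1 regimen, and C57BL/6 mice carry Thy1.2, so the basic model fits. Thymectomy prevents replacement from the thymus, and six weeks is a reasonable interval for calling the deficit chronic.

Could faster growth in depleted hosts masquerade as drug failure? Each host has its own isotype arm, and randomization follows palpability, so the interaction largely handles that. What if both hosts benefit equally? I could not tell the client that lymphopenia is harmless. Treatment begins when an immunogenic tumor is at its smallest detectable size, and a tenth to a fifth of the usual T cells might be enough for that job. More mice would only measure the same easy success more precisely. I need a tumor that strains the response while remaining treatable in shams.

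I cannot calculate that size. What I have to go on are experimental findings: just-palpable MC38 can respond despite severe depletion, while responses at 100–200 mm³ differ between laboratories even in intact mice. Where those larger tumors resist, local irradiation with cisplatin beforehand can restore anti-PD-1 benefit in shams but not in severely depleted hosts, though support for this is thin. The laboratory must check its own system.

I would move the comparison to established tumors, since early treatment risks hiding the effect. First pilot several starting sizes in both hosts, including 100–200 mm³, and proceed where shams clearly benefit. If anti-PD-1 alone gives no separation, repeat that pilot with chemoradiotherapy first in every arm.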